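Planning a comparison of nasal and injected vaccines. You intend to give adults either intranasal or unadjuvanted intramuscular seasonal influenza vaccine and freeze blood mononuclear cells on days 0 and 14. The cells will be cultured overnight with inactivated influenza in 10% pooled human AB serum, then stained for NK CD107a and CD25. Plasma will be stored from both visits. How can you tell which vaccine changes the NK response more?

**Likely problem.** Both vaccines may look inactive. Pooled adult serum supports influenza-induced CD107a and CD25 before vaccination. With that serum fixed, CD107a rises only slightly afterward and CD25 stays level.

**To detect a change in the cells.** Add intracellular IFN-γ. Culture both visits side by side for 18 hours, with and without antigen, in one serum lot, adding monensin and brefeldin A at hour 15. Subtract background, then compare the change from day 0 between vaccine groups, split by cytomegalovirus status. Gains occur mainly in seronegative donors, and many individuals show none.

**To detect a change in the antibodies.** Test each donor's two plasmas on the same baseline cells for six hours with split antigen, reading CD107a. Keep the vaccines separate: injection can give a rise, but expect none from the spray.

**Before the full run.** Labs get differing results, so try both assays on several donors, including protein G-depleted serum verified by anti-influenza ELISA. If depletion shifts IFN-γ, compare visits only within one medium. If it lowers CD107a and CD25 while sparing IFN-γ, run the cohort.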